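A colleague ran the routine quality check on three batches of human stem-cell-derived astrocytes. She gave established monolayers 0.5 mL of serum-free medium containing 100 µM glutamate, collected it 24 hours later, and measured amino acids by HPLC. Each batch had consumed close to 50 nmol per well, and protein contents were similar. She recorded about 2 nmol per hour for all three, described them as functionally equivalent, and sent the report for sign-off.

Review: The data do not yet support equivalence. Half a millilitre at 100 µM contains 50 nmol, so every batch used essentially all it was given. One that finished in two hours and one that needed twenty would receive the same score.

Astrocyte-like glioblastoma monolayers in serum-free physiological medium can strip out this concentration in about 3 hours, leaving roughly 21 hours near zero before a daily feed. Dividing by 24 then makes uptake look around eight times too slow, or worse. That speed is not seen in every laboratory and may not carry over to these astrocytes, so please establish it directly as follows.

1. Relabel the existing rates as lower bounds.
2. Feed each batch at the normal density and volume, and fill cell-free wells with the same medium.
3. Collect at 0, 0.5, 1, 2, 3, 6 and 24 hours, using a separate well each time to keep the volume constant. The first few samples matter most. Measure glutamate, glutamine and cell protein.
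4. Correct for changes in the cell-free wells, then fit a line through only the early, approximately straight part of the glutamate curve.
5. Confirm that several fitted values sit well above the detection limit and that leaving out the latest hardly alters the slope. If either check fails, collect sooner or increase the volume.
6. Multiply the hourly fall in µM by the volume in mL and divide by protein in mg. This is uptake in nmol per hour per mg.
7. Divide the starting concentration by the hourly fall to estimate when glutamate runs out. Doubling the medium per cell should roughly double that time.

Judge the batches on their early rates. A rise in glutamine would be consistent with their converting some of the glutamate. The revised report should also state how much of the day each batch spends at the assay floor.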